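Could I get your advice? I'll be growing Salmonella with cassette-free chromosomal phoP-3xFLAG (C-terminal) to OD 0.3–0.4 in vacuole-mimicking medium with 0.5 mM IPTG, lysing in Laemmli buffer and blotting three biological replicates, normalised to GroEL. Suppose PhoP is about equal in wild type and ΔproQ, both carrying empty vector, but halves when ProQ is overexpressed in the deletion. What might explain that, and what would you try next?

My first reading is that excess ProQ lowers PhoP, while normal amounts make little difference in this medium. ProQ binds RNA, so at high levels it might occupy the phoPQ transcript, stabilise a repressing small RNA, or dampen PhoQ signalling and hence PhoP's positive feedback.

Could the tag be responsible? It sits just upstream of phoQ, but there's no cassette to interrupt the operon, and all three strains carry the same allele, so it's a poor explanation for a drop in only one. They also share IPTG, a vector and harvest density. For normalisation alone to do this, GroEL would have to double at equal loading, which would be evident on your blots.

So, provided the replicates agree, I'd take this as a real twofold reduction caused by ProQ overexpression. Next I'd titrate IPTG and measure phoP mRNA alongside a target such as pagC. Then I'd compare a phoP promoter reporter with a translational fusion driven by a constitutive promoter, to see whether ProQ acts on transcription or afterwards.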